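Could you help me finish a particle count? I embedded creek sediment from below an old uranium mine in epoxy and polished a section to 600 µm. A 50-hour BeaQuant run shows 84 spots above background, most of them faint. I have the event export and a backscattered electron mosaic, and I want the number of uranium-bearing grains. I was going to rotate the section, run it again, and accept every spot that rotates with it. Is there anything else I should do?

Before booking another run, check when each spot's counts arrived. At 600 µm, your section may have surface air pockets that produce faint false spots, probably through charge buildup and discharge. They would rotate with the epoxy and pass your test. Neither energy spectra nor a brightness cutoff will reliably remove them.

1. Extract the timestamps for all 84 spots, including the bright ones. Sort them into 25 two-hour bins and plot the fraction of each spot's total in each bin. Keep the opening hours, because they reveal the most.

2. Examine the curves. Uranium grains give a constant rate within counting noise. Air pockets tend to climb for about 4–10 hours and then level off. Dust and electronic discharges usually begin high and die away. Either kind of artifact can also be erratic.

3. Test each curve with χ² = Σ(n − m)²/m, where n is a bin's raw count and m is the mean. Merge bins until m exceeds five, and use one fewer degree of freedom than you have bins. With 25 bins, a value above 36.4 indicates unsteadiness at the 5% level, although a few real grains will exceed that by chance. A flat curve with few counts settles nothing.

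4. Overlay the spots on your mosaic. A climbing signal above a bubble or polishing pit is very probably false.

5. Confirm uranium at steady spots by elemental mapping. Do not reject one merely for lacking a match, since autoradiography can be much more sensitive than micro X-ray fluorescence.

6. If doubts remain, polish below 100 µm, blow off the dust, and reacquire. Polishing removes real grains too, so disappearance alone proves little.

7. Give separate totals for steady sources, probable artifacts, and unresolved spots, and state the thickness. Explain that the count is incomplete, because uranium alphas escape only from roughly the top 20 µm.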